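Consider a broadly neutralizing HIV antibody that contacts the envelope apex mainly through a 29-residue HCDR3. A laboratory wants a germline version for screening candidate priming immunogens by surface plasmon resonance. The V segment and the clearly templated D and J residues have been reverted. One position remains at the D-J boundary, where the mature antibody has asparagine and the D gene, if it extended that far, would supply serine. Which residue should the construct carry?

Most people would align the nucleotides and pick asparagine or serine. That reconstructs one donor's recombination event, but vaccine recipients make their own junctions. Trimming, nucleotide addition and the J segment can make a third residue the commonest, and keeping asparagine may flatter weak immunogens.

Instead, search deep heavy-chain repertoires from several unexposed people. Write an amino acid pattern from the D motif through the J-encoded end of HCDR3, preserving spacing and anchoring the end. Put a wildcard at the disputed position, allow germline or mature residues at mutated D positions, and leave the V-D junction free. Begin with 29-residue loops, widening the range if matches are scarce.

Count each clonotype once per donor, and divide each amino acid's count by all matches. Choose the most frequent of the twenty, even if it weakens binding. It should recur across donors and survive dropping any one. Report sparse or nearly tied counts as uncertain.

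Evidence for this practice is narrow, and improved human priming is unproven, so test eventual hits against diverse natural junctions.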